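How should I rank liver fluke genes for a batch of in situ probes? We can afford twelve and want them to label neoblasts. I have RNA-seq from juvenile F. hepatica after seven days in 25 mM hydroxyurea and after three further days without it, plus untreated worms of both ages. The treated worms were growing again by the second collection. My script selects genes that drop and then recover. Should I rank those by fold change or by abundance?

Change the filter before ranking, because it may be discarding the genes you want. After that exposure, body growth can restart while EdU-positive nuclei remain at roughly a seventh of untreated numbers. Neoblast transcripts should therefore still be low at your second collection. Your recovering genes may mostly reflect general growth or relief from drug stress.

For each gene, calculate treated expression divided by age-matched untreated expression at both times. Look at nanos and argonaute first, and let their ratios set the expected decrease, since mRNA need not scale with cell counts. If they stay low, shortlist genes that fall and stay low with them. Favour those closest to the marker pattern and abundant enough to detect. If you can, also check for lower expression after seven days without serum.

The evidence for failed recovery is thin, and the transcript pattern is inferred from cell counts. Test it with a final 24-hour EdU pulse in identically treated worms and controls. Restore your recovery filter only if labelling returns, and confirm your chosen probes by co-localisation.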